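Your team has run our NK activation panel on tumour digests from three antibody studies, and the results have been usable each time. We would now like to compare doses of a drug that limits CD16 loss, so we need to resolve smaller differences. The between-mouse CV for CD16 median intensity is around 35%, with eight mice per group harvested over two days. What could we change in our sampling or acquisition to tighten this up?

Add blood NK cells for ranking doses. Tumour CD16 can fall even when a shedding blocker works, possibly through internalisation or reduced synthesis. This may vary by model, so first check that your antibody alone lowers blood NK CD16 versus isotype, leaving a loss to rescue.

Control shedding during processing. Add an ADAM17 inhibitor, such as 10 µM TAPI-1, from collection through staining, and standardise tissue mass, digest time and the interval since dosing.

Balance every dose group across both days, using one antibody lot, a saturating concentration and bead-standardised settings. Include an aliquot of the same frozen reference cells each day, and put day in the analysis. Aim for at least 1,000 NK cells per sample, and report percentage positive too, since medians jump around when CD16 is bimodal.

Digest three or four tumours in duplicate first. If duplicates agree, the scatter is mostly biological and you need more mice or fewer, wider-spaced doses. Eight per group at 35% CV detects roughly a 50% difference with 80% power; reaching 20% CV would bring that to about 30%.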